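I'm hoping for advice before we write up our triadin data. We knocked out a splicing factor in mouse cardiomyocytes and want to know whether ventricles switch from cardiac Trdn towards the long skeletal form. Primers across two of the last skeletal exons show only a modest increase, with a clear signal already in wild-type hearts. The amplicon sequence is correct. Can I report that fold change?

Remeasure first. In heart, the internal Trdn-as promoter also drives a sense RNA that splices an unannotated first exon onto the distal triadin exons. It yields your exact amplicon, which should inflate the baseline and understate induction. Put the forward primer upstream of that promoter, in shared sequence around exon 8, and amplify across the splice into skeletal-specific exons 9–10, excluding the cardiac-specific end. Verify those landmarks in your annotation, then recalculate the fold change. This junction also detects TRISK51, so claiming TRISK95 requires long-range PCR, long reads or protein data.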